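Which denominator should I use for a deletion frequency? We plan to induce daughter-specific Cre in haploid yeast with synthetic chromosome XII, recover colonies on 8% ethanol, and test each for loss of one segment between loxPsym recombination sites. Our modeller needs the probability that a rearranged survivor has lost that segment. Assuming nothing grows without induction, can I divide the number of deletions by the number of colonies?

Colonies enter your dataset by growing on ethanol, which in this strain they often do without any detectable rearrangement. Even when the uninduced control is blank, only around a quarter show changes in a PCR survey of the chromosome, and most negatives that get sequenced are clean. Dividing by all colonies would understate your probability.

Compare about 20 random survivors with the parent, both for tolerance and by PCR across loxPsym sites along the chromosome. Call the changed fraction p. Sequence several random PCR negatives and call their rearranged fraction q. For N colonies, use N[p + (1 − p)q] as the denominator, carrying the counts and sampling uncertainty into the model. A frequent deletion still needs mapping and recreation in the parent before it explains tolerance.

A commenter asks, "What makes the others grow, and would knowing change the calculation?"

They might descend from mother cells or Cre mutants that escaped recombination, but their need for induction is unexplained. The calculation uses measured genotypes, so it holds whatever their origin. Give your modeller the corrected denominator.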